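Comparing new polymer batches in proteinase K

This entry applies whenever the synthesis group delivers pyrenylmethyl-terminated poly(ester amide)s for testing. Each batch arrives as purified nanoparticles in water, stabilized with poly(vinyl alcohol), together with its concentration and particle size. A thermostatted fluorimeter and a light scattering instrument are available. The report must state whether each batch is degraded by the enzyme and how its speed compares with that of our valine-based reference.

In these particles, pyrene's third-to-first band ratio begins near the value for water, about 0.61, and climbs to about 0.67–0.69 on degradation, sometimes easing back afterwards.

1. Dilute particles to 6.5 µg/mL and hold them at 37 °C, because readings at different temperatures may not be comparable.
2. Excite at 339 nm, scan 350–450 nm, locate the maxima and record R = I(387)/I(376). This baseline matters because the change is only about a tenth.
3. Hydrolyse a portion in 2 mM NaOH for 24 hours at 37 °C. Few polymers have been characterized, so each needs its direction confirmed.
4. Add proteinase K to another portion at 167 µg/mL. Check that neither enzyme nor base shifts R instantly, which would suggest interference.
5. Scan every few minutes, then regularly until R stabilizes, since one value can occur on both sides of the peak.
6. Subtract the baseline. A rise of 0.03–0.08 that is absent without enzyme indicates degradation.
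7. Rank batches by time to the peak, because final values can conceal differences in speed.
8. Follow scattering at fixed detector settings and confirm cleavage by mass spectrometry. Substantial scattering remains at the peak, so report neither completion nor percent degraded from R.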